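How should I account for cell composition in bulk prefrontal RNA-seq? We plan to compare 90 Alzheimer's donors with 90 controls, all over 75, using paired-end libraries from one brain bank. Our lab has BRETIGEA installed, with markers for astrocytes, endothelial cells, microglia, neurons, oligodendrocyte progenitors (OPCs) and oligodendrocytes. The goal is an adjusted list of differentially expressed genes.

You'll be letting groups of proxies stand in for things you haven't counted. Their mutual agreement is your evidence that they track something, and software will pool them with or without it.

In aged cortex, five of those groups hang together, with median correlations of about 0.4–0.8. The OPC group sits near 0.1, for no established reason, and gives unsteady estimates. Including it would imply a correction you can't vouch for, with unknown effects on your gene list.

Start from the other five, and verify that choice. Compute median pairwise correlations among each type's top 100 markers. Then make 100 random selections of 50 from each top 500 (25 from 250 for OPCs), estimate composition each time, and correlate the results. Drop types with correlations near 0.1 and poor agreement between selections. Add the survivors' SVD scores to diagnosis, batch, RNA integrity, age and sex, fitting expression that hasn't already been corrected.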